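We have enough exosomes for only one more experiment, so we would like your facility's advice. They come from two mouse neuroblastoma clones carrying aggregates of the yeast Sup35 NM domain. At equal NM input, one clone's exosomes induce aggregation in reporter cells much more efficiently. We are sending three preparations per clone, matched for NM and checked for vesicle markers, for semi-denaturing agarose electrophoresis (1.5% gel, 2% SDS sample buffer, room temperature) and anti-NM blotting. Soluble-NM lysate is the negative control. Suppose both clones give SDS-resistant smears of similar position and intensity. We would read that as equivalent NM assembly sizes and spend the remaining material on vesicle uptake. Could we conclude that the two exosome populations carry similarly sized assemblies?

I need to work out what the position of a smear would represent. Matching NM input deals with loading, three preparations address preparation variability, and soluble lysate shows where unassembled NM runs. Vesicle markers support the identity of the material, although they say nothing about the state of its cargo.

Inside an exosome, NM could exist as short polymers, longer fibrils, or bundles of these held together by weaker contacts and partner proteins. In 2% SDS, the membrane dissolves. At room temperature the amyloid cores should survive, but most contacts between them will not, and SDS-sensitive oligomers will become monomer. The gel then sorts the surviving cores, and the antibody reports those.

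So one clone could package a few large clusters and the other many separate small particles, and both would give the same smear if their constituent polymers were similar in length. Equal smear intensity would indicate similar amounts of resistant NM, without telling me how many particles originally held it. The soluble control cannot reveal this loss of organisation.

Would that matter here? At equal NM mass, many small particles could supply more independent seeds than a few clusters. That is a plausible explanation for the difference in induction, and the sample buffer would erase it. Matching smears would therefore support similar SDS-resistant polymer sizes, but would not establish similarly sized assemblies in the exosomes or justify turning to uptake on that basis.

With material for only one experiment, I would replace the planned gel with a size measurement that preserves those contacts. I would open all six preparations in mild non-ionic detergent, separate them by sucrose velocity sedimentation, and blot the fractions and pellet for NM, with soluble-NM lysate run alongside. I would first confirm on spare cell material that the detergent dissolves membranes, so that vesicle size does not masquerade as assembly size.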